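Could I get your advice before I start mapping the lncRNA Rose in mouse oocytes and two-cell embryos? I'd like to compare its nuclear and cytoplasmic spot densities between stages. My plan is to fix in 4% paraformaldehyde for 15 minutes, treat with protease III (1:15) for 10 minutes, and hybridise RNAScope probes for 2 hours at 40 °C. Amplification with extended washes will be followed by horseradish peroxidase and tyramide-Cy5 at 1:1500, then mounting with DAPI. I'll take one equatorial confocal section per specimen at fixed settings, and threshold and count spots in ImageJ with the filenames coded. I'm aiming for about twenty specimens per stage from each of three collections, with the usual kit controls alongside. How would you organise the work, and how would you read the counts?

RNAScope was developed for thin sections and cells attached to slides, where reagents travel only a few micrometres. Your specimens are roughly 70 to 80 µm across and have a zona pellucida, so access is the first thing to consider. Poor penetration could make nuclei look empty. However, the zona is porous to large proteins, and brief fixation followed by protease and long incubations should admit the oligonucleotides and peroxidase. I would expect workable staining. Check in a pilot that the positive control reaches the centre, and include a nuclear transcript such as Malat1 at a stage that expresses it.

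Thin preparations also make it easy to sample the nucleus. Here an equatorial plane may miss it or cut mostly through a nucleolus-like body, which would dilute the nuclear density. Choosing the plane on DAPI alone and masking those bodies deals with this. Only germinal-vesicle oocytes have a nucleus to compare, so score any metaphase II eggs for cytoplasm alone.

Counting also relies on spots being separate. Tyramide deposits can merge, but this matters only if Rose is crowded, which will be obvious from spot sizes in the pilot. Dilute the tyramide further if necessary, before fixing your settings.

I would go ahead with the plan. Process both stages and their controls together for each collection, treat the zona identically, move specimens gently between drops, and mount with spacers. Set the threshold using the negative probe, then report spots per unit area for nucleus and cytoplasm separately, plus their ratio. Average the blastomeres within each embryo and compare stages within collections. Read the counts as relative local concentrations of detectable Rose, rather than molecules per cell. A higher ratio indicates relative nuclear enrichment, and the separate densities will show whether it reflects nuclear gain or cytoplasmic loss.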